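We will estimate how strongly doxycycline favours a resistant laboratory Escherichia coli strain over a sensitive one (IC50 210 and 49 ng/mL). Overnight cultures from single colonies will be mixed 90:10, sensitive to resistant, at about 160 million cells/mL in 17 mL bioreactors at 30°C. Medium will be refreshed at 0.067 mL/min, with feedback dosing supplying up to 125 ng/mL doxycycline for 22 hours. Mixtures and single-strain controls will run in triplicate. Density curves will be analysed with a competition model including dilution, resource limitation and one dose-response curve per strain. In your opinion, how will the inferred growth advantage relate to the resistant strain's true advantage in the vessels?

Doxycycline slows growth by reversibly inhibiting translation. In a mixed vessel, both strains experience the same drug, nutrients and washout, so selection comes from the difference between their growth rates. With simple hyperbolic dose-response curves, 125 ng/mL would leave the sensitive strain at roughly 30% of its drug-free rate and the resistant strain at roughly 60%. The dilution rate is about 0.24 per hour, so 22 hours amounts to about five volume changes, or seven to eight generations at steady density.

Using one curve per strain assumes that susceptibility stays essentially fixed, so it is worth asking whether the sensitive cells could adapt during the run. An inoculum of nearly three billion cells will contain some less susceptible mutants. However, cultures grown from single colonies should carry them at low frequency. Even a mutant starting at one in 100,000 and enriched several hundredfold would remain below 1%. Efflux gene duplications can be more common, but they too start far behind a resistant competitor that already makes up 10% of the mixture. There are too few generations for them to catch up.

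Physiological adjustment, such as increased efflux expression, is faster, but it is largely included in IC50 values measured over hours of growth with the drug. It is unlikely to erode a fourfold gap much further. A substantial shift would also appear in the single-strain controls as growth recovering without a fall in dose.

I would therefore expect the inferred advantage to be close to the true advantage in the vessels, within fitting and replicate error. Treating the strains as two fixed types is reasonable over this period, and the model includes the main processes governing density. Constrain each strain's parameters with its controls, fit the mixtures using each vessel's recorded dosing history, and report the growth-rate difference per hour at the concentrations reached, with uncertainty across the triplicates.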